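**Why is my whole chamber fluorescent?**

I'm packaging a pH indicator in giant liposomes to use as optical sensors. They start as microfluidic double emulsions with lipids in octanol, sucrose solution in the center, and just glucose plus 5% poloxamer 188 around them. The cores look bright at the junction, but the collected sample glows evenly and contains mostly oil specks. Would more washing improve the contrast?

**Best answer:** Washing cannot recover burst liposomes, and yours may be popping as the octanol detaches. That can happen with 5% poloxamer when glycerol is absent, though other labs get intact ones routinely, for reasons still unclear.

Stain the membranes in a short run and look for trapped indicator. If little is enclosed, try 0.1% w/v poloxamer outside.

Should oil then cling in your salt-free medium, use more lipid, a larger anionic fraction, roughly 1 mm/s flow through a confining channel, or 2,000 × g for a minute. Only one setup backs those suggestions, so recheck retention.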